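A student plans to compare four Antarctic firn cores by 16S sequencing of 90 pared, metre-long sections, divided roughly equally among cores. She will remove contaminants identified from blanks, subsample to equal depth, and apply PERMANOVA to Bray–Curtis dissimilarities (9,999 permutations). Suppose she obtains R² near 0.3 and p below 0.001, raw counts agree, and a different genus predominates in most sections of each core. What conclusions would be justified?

Let's start with the size of the effect. With four cores and 90 sections, random labels would give an R² of about 3/89, or 0.03. We have roughly nine times that, corresponding to a pseudo-F near 12. Agreement between raw and subsampled counts makes sequencing depth an unlikely explanation.

We might worry that PERMANOVA is responding to unequal spread within cores. That is most troublesome with unbalanced groups, and we have about 22 sections in each. Spread alone around a shared centre would hardly put 30% of the variation between cores, nor would it readily make a different genus predominate in most sections of each. Dispersions may differ as well, but we have direct evidence that the typical compositions differ.

We should also allow for adjacent sections resembling one another, which makes freely permuted p-values optimistic. If, roughly, only every third section were independent, our chance R² would be about 3/29, or 0.1, still well below what she sees.

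So we can conclude that these four cores differ in community composition, with core identity accounting for about 30% of the Bray–Curtis variation and the rest lying within cores. The dominant genera describe that difference, although formal claims about particular pairs need pairwise tests. The result doesn't tell us what caused the difference, whether the organisms are active, or how well each core represents its surrounding site.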